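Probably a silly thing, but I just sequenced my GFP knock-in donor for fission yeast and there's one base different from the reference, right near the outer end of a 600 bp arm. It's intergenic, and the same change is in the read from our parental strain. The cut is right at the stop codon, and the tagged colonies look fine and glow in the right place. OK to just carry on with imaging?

Yes, carry on with imaging. The same base is in your parental strain, so it is almost certainly an existing difference between your lab background and the reference, and your donor simply matches the strain you are editing. Even a true mismatch that far from the cut would be unlikely to affect integration or be copied into the genome.

Note the variant in your strain record, and image the untagged parent alongside at the same settings to give you the autofluorescence baseline.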